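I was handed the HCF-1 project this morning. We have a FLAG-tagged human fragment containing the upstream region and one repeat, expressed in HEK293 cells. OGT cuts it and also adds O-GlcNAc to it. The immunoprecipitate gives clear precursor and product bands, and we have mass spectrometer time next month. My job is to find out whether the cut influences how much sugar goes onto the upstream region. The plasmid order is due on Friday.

A mutant's glycoform distribution reflects where OGT spends its time as well as whether the protein gets cut. The glutamate at repeat position 10 weakens binding to OGT loaded with UDP-GlcNAc. If I replace it, even with glutamine, I create a tighter site that cannot be cleaved. Upstream glycosylation should fall, probably because OGT is held there, and I could wrongly credit cleavage.

My main uncleavable construct must therefore disrupt docking. I will change threonines 17, 19, 21 and 22 to alanine and keep the glutamate. The upstream region recruits OGT independently, so it should still be reached. A second construct will lack the whole repeat. E10Q goes in only as a comparison for trapping.

Before ordering, I need to check tryptic coverage of the serine- and threonine-rich stretch. If it needs extra lysines, I will put them in every construct and verify that they change neither cleavage nor overall glycosylation.

Then I will confirm loss of cleavage by blot and compare OGT binding with UDP-GlcNAc present. Using UDP or no cofactor would hide the tighter binding of E10Q.

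For LC-MS/MS, I will excise the wild-type precursor and product separately and run them beside the mutants. For one shared upstream peptide, each glycoform's fraction is its signal divided by the total for all forms, including the unmodified one.

If precursor, product, docking mutant and deletion have similar distributions, cleavage matters little. A drop in E10Q alone is a mutation artifact. If the docking mutant and deletion both shift, either lost cleavage or lost recruitment could be responsible.

The evidence behind this is thin and comes from overexpressed fragments, and trapping in cells is inferred from binding in vitro. I will run independent transfections and judge any drop against my own variation.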